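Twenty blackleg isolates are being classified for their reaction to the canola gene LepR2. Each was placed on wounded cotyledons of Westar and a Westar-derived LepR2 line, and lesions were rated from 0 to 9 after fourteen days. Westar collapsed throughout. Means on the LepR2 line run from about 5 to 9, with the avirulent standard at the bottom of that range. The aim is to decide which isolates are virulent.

A lesion stays small only if the plant both recognizes the isolate and responds strongly. A large lesion therefore has two possible causes: absent recognition, or a response weakened by host background, as can happen in Westar derivatives. Since the weakening varies by isolate, neither one standard nor a fixed subtraction separates these causes. It follows that you must keep the gene and change the background. Leave high scorers undetermined and retest on Topas-LepR2, calibrated with several avirulent isolates and a virulent one. With plain Topas fully diseased, clear restriction indicates avirulence, and comparable disease indicates virulence.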